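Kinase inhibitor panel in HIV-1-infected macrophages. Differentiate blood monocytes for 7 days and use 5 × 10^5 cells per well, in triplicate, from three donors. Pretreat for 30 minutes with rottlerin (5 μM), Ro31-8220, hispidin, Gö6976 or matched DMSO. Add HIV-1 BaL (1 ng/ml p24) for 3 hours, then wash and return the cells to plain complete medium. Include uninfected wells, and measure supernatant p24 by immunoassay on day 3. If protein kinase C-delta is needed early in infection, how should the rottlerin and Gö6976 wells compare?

The comparison rests on isoform coverage. Gö6976 inhibits the conventional, calcium-dependent protein kinase C isoforms, chiefly alpha and beta, and largely spares delta. Rottlerin is included as the nominal delta inhibitor, while Ro31-8220 inhibits the family broadly.

Rottlerin could lower p24 by killing or permanently damaging the macrophages. To explain a severalfold fall, however, it would have to disable most of the culture. The exposure is only 3.5 hours at 5 μM, followed by washing and nearly three days in drug-free medium, and differentiated macrophages are robust, non-dividing cells with substantial glycolytic capacity. Lasting damage on that scale is unlikely, and cell counts and viability in treated, uninfected wells on day 3 would check it.

Specificity is a more substantial limitation. Rottlerin uncouples mitochondria, affects other kinases and is a poor direct inhibitor of purified delta, although it can suppress delta signalling indirectly in cells. A temporary energy shortage could hinder early infection without killing anything. This leaves the expected direction unchanged but limits what a reduction would prove.

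Washout also restricts the window being tested. Reverse transcription in macrophages continues for many hours afterwards, so a reversible block might only delay infection. A day 3 reading is early enough that a delay could still show, but an unchanged result would not exclude a later requirement.

If delta is needed during the treatment window, the rottlerin wells should contain clearly less p24 than the DMSO wells, while the Gö6976 wells should remain near the DMSO level, provided conventional isoforms are not also required. Ro31-8220 should lower p24 as well. That pattern would be consistent with an early role for delta, but attributing it to the kinase would require delta knockdown, ideally with measurement of early and late reverse transcripts.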